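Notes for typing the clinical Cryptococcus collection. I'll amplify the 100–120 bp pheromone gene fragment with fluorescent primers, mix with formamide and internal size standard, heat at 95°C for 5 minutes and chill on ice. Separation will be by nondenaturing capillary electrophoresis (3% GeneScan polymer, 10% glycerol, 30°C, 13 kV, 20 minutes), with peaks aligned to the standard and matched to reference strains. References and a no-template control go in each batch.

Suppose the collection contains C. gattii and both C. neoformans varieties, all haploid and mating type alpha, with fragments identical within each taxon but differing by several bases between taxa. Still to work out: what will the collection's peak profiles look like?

Heating in formamide separates the strands, and chilling favours each folding on itself. In nondenaturing polymer, mobility then depends on sequence-specific shape as well as length. Complementary strands fold differently, so labelling both primers normally gives two main peaks per sequence. The pheromone gene occurs in several copies, but with fragments identical within each taxon and all isolates haploid and alpha, no second sequence should add another pair.

Run-to-run drift could cause misidentification if it approached the separation between taxa. However, the internal standard corrects most shared variation in migration, the fixed 30°C limits changes in folding, and references in each batch reveal remaining shifts. Residual variation is roughly a fraction of an apparent base, whereas several substitutions in such a short fragment will usually move at least one strand considerably more. Drift is therefore unlikely to confuse the types.

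Two different sequences could also migrate together, but both strands would have to coincide to conceal a taxon, which is unlikely in this favourable size range. Some reannealed duplex or alternative conformers may add minor peaks, which should also appear in the corresponding references.

The collection should show three distinct, reproducible profiles, one each for C. gattii, C. neoformans var. grubii and C. neoformans var. neoformans. Each isolate should give typically two main strand peaks matching its reference, with no strain-level distinction within a taxon. The positions represent relative mobilities and need not read as 100–120 bases. The no-template control should show no product peaks.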